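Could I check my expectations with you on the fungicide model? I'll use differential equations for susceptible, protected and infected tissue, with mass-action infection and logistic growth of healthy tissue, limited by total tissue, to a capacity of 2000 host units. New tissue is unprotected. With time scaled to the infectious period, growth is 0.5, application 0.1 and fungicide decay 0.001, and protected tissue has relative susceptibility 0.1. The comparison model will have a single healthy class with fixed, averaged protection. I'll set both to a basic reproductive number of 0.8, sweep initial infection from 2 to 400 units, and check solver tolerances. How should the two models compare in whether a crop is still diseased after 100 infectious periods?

The reproductive number describes invasion of a healthy crop, which here is about 99% protected, with mean susceptibility near 0.11. In the averaged model that susceptibility never changes, so infection can only reduce the available tissue. In the explicit model, disease frees space that refills with unprotected growth, about nine times as susceptible as the average, and protection takes around ten infectious periods to catch up. Enough disease can therefore sustain itself.

Solving the steady states roughly at 0.8, I get a stable one with about 180 infected units and an unstable one with about 10, alongside the stable disease-free state. Starting from a fully grown, protected crop, the inoculum needed will be above that unstable value, probably some tens of units, so your sweep should straddle it.

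Would chance events in a finite crop erase this? They would blur the outcome near the threshold, but fluctuations of a few tens around 180 are very unlikely to end an established epidemic within 100 periods. Your deterministic comparison is a fair guide.

The averaged model should lose the disease from every starting point, with infection falling at least as fast as exp(−0.2t). The explicit model should clear small introductions, while larger ones settle near 180 infected units and are still there at the end, despite the identical reproductive number.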